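Whatever lies against a structure gets counted as part of it, unless your method can tell them apart. Spin permeabilised cells at moderate speed, and little transport vesicles stay up with the cytosol. You'll call their cargo free protein, although it is still sealed inside a membrane. A much harder spin separates them.

Or image caveolae, small pits in the cell surface. Protein on a neighbouring clathrin pit overlaps them and looks resident, until you label clathrin in a third colour. Now try this.

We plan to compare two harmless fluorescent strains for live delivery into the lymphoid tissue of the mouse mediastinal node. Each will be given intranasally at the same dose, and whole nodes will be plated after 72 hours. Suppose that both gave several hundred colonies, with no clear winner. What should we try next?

Before raising the dose, ask what else went into that sample. The capsule and attached lymphatics are your vesicles, your clathrin next door. Their bacteria inflate both totals, so a tie could hide one strain that enters and another that stalls outside. You might discard the useful one. And you have no equivalent of the harder spin, since trimming is unlikely to remove everything.

So borrow the microscopist's answer. Several hundred colonies is what you can get with almost nothing inside. Repeat the experiment with some mice for culture and others for sections, leaving the surrounding tissue on. Stain B220 and CD3, image every section from edge to edge, and count bacteria in each compartment. If they're sparse, section the entire node. Then rank the strains by what lies in the B-cell and T-cell zones.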